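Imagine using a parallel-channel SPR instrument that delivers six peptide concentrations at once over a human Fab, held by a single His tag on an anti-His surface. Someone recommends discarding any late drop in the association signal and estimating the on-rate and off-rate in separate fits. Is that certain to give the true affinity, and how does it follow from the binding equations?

No. It gives reproducible values, but some bias may remain.

For a fixed capacity Bmax and peptide concentration C, binding obeys dy/dt = kon × C × (Bmax − y) − koff × y. Integration gives y = Beq × (1 − exp(−kobs × t)), where Beq is the plateau and kobs = kon × C + koff.

This function never decreases. Yet some singly His-tagged human Fabs on anti-His chips give signals that do decrease during association at high antigen concentrations, especially with peptides, even after double referencing. That behavior is known on the Biacore T200, and you should allow for it here because the capture is the same.

The measured curve is therefore binding minus an antigen-dependent disturbance, which a global 1:1 fit cannot accommodate. Cutting before the downturn keeps the interval in which binding dominates, without subtracting the disturbance from it.

During washout C is zero, so y = y0 × exp(−koff × t) supplies koff independently. Add a free offset when the artifact shifts the baseline.

For your six channels, trim each affected rise, fit kobs, take its slope against C as kon, and divide the separately fitted koff by kon to report KD.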